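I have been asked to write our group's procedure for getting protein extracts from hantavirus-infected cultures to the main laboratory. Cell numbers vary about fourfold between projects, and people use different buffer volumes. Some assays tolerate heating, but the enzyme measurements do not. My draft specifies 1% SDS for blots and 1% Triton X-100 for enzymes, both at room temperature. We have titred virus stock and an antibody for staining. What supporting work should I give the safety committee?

Above all, give them evidence from infected cells. SDS can cut free hantavirus by several logs within minutes and still leave monolayers infectious after half an hour, so neither its strength nor a test on your stock justifies release. Triton can fail too.

1. **Change the candidate.** For unheated extracts, begin with 0.5% NP-40 for 30 minutes, even though it is milder.
2. **Heat where possible.** Five minutes at 60°C is a starting point for free virus, whereas 56°C can leave survivors even after longer exposure. Validate heated lysates separately.
3. **Test the worst case.** Use each virus you handle, the complete buffer, the highest cell count and the lowest volume, with at least three replicates. Write those limits into the procedure.
4. **Remove the reagent.** Dilute, concentrate through a 100-kDa ultrafilter, and repeat. Put saline-treated infected cells through identical handling to show that virus is recovered.
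5. **Check for interference.** Micelles can stay above the filter. Spike a little virus into processed uninfected extract and confirm that it grows. If either control fails, the negatives are uninterpretable.
6. **Let survivors emerge.** Culture the retained material on fresh cells for a minimum of 7–9 days, preferably passaging further.
7. **Use your antibody.** Test supernatants by immunostained plaque assay, because hantaviruses barely alter a culture's appearance.
8. **Report pass or fail.** One positive replicate rejects the treatment. Titres after outgrowth reflect multiplication and cannot measure killing.

If you also titrate treated stock directly, report a negative as a log reduction of at least log10(control titre / detection limit). Compare those ranges before calling one virus more susceptible, since a three-log window would miss survivors of a four-log reduction.

Tell the committee that the evidence is narrow, and firmer against SDS than for NP-40. It does not cover tissues, detergent mixtures or other concentrations. Keep all extracts contained until your validation is approved.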